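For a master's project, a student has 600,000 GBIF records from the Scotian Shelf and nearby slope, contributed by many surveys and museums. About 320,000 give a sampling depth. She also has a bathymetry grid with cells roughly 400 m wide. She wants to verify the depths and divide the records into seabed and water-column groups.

**1. What should she expect if she deletes everything deeper than its cell?**

She should budget for losing roughly 160,000 records, largely from the shelf, with perhaps one survivor in twenty labeled benthic. Small mismatches can put valid bottom samples underground, and all species from a station fail together.

**2. What should she do instead?**

She should first exclude records claiming more than 500 m on the shallow side of that contour. Next, she computes d = sampling depth − cell depth, both positive downward, and chooses a tolerance t from reported depth accuracy. Records are planktonic for d < −t and benthic for |d| ≤ t. The rest are flagged and kept unclassified. Each check gets its own reported count, because the contour catches only gross errors, typically a fraction of a percent.

**3. How far can she trust those expectations?**

They are only starting points, since findings elsewhere are mixed and the suggested causes are untested. She should try a random subset, map its flags, and repeat with several tolerances.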